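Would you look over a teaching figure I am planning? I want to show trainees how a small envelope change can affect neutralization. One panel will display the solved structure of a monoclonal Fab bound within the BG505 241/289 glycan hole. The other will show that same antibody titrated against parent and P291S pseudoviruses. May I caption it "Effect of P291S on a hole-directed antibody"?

The customary shortcut is to name the epitope from P291S loss, which is unreliable because some guinea pig C3/V4 antibodies show that loss too. Your epitope comes from a solved structure, so that objection does not apply, and two viruses suffice.

Titrate the antibody in duplicate against matched inputs of each, checking the stocks with VRC01. Plot percent neutralization against concentration on shared axes, and cite the structure as the source of the assignment. Use your caption as it stands.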